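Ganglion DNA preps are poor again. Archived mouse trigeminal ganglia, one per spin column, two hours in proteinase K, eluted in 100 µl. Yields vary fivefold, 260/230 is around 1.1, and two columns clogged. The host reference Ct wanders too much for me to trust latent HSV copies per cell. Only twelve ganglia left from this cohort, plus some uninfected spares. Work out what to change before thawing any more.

Incomplete digestion is my best bet, since it explains both the clogging and the variable yields. I'll mince or pestle each ganglion, digest overnight at 56°C with shaking in 180 µl lysis buffer plus 20 µl proteinase K, and add fresh enzyme if fragments remain. Then I'll spin for three minutes at full speed and take the supernatant, avoiding any myelin fat.

The low 260/230 could be guanidine carryover or simply dilute DNA. I'll add an extra ethanol-based wash, dry spin in a fresh tube, elute in 50 µl of warm buffer passed through twice, and quantify by fluorescence.

I'll test this on the uninfected spares first, comparing old and new methods on paired ganglia, with a known amount of HSV DNA spiked into each lysate. Running the qPCR neat and at 1:5 should give a gap of about 2.3 cycles. A smaller gap means inhibition, while a normal gap with a late Ct means poor recovery. A fivefold yield range itself accounts for 2.3 cycles, so I need to compare equal DNA inputs.

If columns still clog, I'll switch to phenol-chloroform and ethanol precipitation with glycogen. The twelve stay frozen until the spares give yields within about twofold, consistent spike recovery and reference Cts within about half a cycle at equal input.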